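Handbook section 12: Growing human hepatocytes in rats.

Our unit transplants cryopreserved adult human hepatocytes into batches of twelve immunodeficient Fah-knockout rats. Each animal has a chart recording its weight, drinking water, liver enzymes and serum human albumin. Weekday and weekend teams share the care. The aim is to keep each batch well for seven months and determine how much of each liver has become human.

Human albumin rises as repeated NTBC shortages injure host cells and let the graft replace them. Weight tracks that injury unreliably in rats, so weight-triggered rescue often arrives too late.

1. Calibrate new colonies in small untransplanted groups, because supporting evidence is sparse. Choose concentration first, then duration, using survival, enzymes and fibrosis.
2. Maintain 5 mg/L NTBC, and inject retrorsine (30 mg/kg intraperitoneally) fourteen days before surgery to block host proliferation.
3. Seven days before surgery, begin repeating **seven days at 0.2 mg/L followed by four at 5 mg/L**. Uninterrupted low dosing is lethal.
4. Infuse 2.5 million cells through the portal vein to seed the liver.
5. Post dated bottle changes for both teams. Never postpone one for a healthy-looking rat, because nine-day phases can kill around half a batch.
6. Keep checking weight and condition, which can justify early rescue or euthanasia.
7. Follow albumin, then confirm the human-marker-positive fraction in whole sections from three lobes. Expect roughly a third in good recipients.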